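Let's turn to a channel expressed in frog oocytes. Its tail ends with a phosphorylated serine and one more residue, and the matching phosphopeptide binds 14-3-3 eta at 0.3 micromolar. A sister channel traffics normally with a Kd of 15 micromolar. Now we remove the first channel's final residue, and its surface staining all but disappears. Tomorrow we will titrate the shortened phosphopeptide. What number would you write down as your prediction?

Many of you will have written something above a hundred micromolar. I would write one to eight. Take the parent's Kd and multiply by about three to twenty-five. Notice that this makes our apparently dead mutant a better binder than its working sister.

How can that be? The oocyte has to phosphorylate the tail, and the residue we removed can matter to the kinase too. Occupancy is roughly the phosphorylated fraction times P/(Kd + P), where P is the concentration of excess 14-3-3. Cut both terms moderately and very little remains. Tomorrow's peptide, however, arrives with its phosphate already attached, so it suffers only one of those penalties.

You therefore owe me two measurements. First, titrate from one nanomolar to a hundred micromolar protein, because my multiplier comes from very few tails and needs checking. Second, measure phosphorylation itself. Keep the kinase reaction short, so that a slow substrate cannot catch up, and run oocyte extracts on a phosphate-affinity gel beside phosphatase-treated and serine-to-alanine controls.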